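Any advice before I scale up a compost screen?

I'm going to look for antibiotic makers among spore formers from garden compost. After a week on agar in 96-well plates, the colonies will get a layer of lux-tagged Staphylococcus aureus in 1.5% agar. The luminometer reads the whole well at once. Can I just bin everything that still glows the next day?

No, you could bin some of your best strains. Tyrothricin-producing Brevibacillus parabrevis, for instance, is a potent inhibitor, yet it leaves a glowing fringe of S. aureus in an overlay, and your luminometer will count that light. My own hunch is that hydrophobic antibiotics don't travel far enough through agar to get to the wall.

Keep the colonies on agar, but pipette the reporter on in nutrient broth, using 100 µL at 5 × 10^5 CFU/mL. You'll make considerably fewer bad calls. That isn't true of every reporter (format hardly affects the error rate with E. coli Xen14), so check both ways with known strains if you ever switch.

Run triplicates and read at both 24 and 48 hours, since some producers show up late. Average your reporter-free blanks, add four times their standard deviation, and keep whatever reads at or under that. Roughly half of those can give no inhibition zone afterward.

For your compost collection, switch to broth and run zone tests on every hit before scaling up any cultures.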